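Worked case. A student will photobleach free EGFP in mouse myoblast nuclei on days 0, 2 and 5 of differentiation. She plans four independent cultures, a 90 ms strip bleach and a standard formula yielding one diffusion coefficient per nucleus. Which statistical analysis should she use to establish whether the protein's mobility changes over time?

The quantity entering her test compresses a whole population into one rate. Such summaries respond to who is in the population as well as to how fast they move, and no later statistics can untangle the two.

If a few percent of EGFP became slow by day 5, their disproportionate bleaching could lower the fitted D while the fast D stayed constant. A significant trend would then be misread as progressive slowing of all the protein.

Evidence for such a pool varies between laboratories, so she should first test for it. She simulates the real bleach and imaging delay within each nucleus, fits one component for each day, and examines the early residuals averaged over nuclei. She admits a slow pool only where it eliminates a reproducible misfit. She then compares days for fast D and slow fraction separately, obtaining confidence intervals by resampling the independent cultures.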